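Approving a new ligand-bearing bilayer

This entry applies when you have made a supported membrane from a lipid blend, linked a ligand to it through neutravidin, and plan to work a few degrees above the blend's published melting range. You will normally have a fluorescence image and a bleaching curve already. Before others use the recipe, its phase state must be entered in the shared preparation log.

1. Take an AFM image of uncoated lipid at assay temperature to establish a baseline.
2. Couple protein as usual, allow an hour, and reimage. This matters most, because binding may induce gel nanodomains that published ranges ignore.
3. Compare diffusion against a matched, protein-coated, fully fluid membrane. Tiny domains slow movement while leaving brightness even and recovery complete.
4. Warm and recool any new features, because topography alone cannot prove gel.
5. Log "consistent with one fluid phase" only if no domains form and diffusion matches, since recovery alone establishes just connectivity.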